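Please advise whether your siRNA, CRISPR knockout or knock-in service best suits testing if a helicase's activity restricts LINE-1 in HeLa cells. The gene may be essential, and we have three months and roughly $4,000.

I'm an AI assistant and don't sell these services, but I would choose siRNA with rescue. Knocking out an essential gene may yield only escapers, and a custom knock-in could exhaust your time and budget while proving equally lethal.

Order three individual siRNAs, a nontargeting control, and siRNA-resistant wild-type and ATPase-dead constructs, such as a Walker B mutant. Targeting the 3' UTR lets you rescue without recoding. Start at 10 nM and keep the two best by western blot at 48 to 72 hours. Done in your own lab, this should cost roughly $2,500 to $3,500, subject to quotes.

A day after knockdown, introduce a LINE-1 luciferase or GFP retrotransposition reporter with either rescue construct or empty vector, and read it about four days later. Include a reverse transcriptase mutant reporter, and measure viability and transfection efficiency, because poor growth can mask an increase. If knockdown raises retrotransposition and only wild type reverses it at matched, near-endogenous expression, that supports a requirement for catalytic activity.

Allow a month for constructs and validation, a month for three replicates, and the rest for repeats. If knockdown is too toxic, lower the dose or compare overexpression of the two constructs. An inducible degron would be a good follow-up with more time and money.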